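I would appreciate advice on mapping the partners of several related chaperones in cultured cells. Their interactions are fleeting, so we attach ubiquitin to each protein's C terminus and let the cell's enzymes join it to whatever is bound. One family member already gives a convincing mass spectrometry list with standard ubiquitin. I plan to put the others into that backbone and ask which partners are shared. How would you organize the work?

Change the backbone first, so that every bait carries K48R ubiquitin, including the one that already works. Wild-type ubiquitin can be harmless on one chaperone and eliminate practically all signal from its close paralog. HSP70 tolerates it, for example, whereas HSC70 can come back empty. You could easily read that failure as a narrow clientele.

The likely explanation is that chains grow from lysine 48 and deliver the bait, with its captives, to the proteasome. Be especially wary of chaperones that normally escort clients to degradation.

Once the baits are rebuilt, work in this order.

1. Pair each with a ΔGG version, missing ubiquitin's two terminal glycines, and include ubiquitin without any bait.
2. Run a blot. You want a ladder of conjugates from the active fusion and none from ΔGG.
3. Perform about twelve denaturing purifications of each. Halving that number may cost you most of your hits.
4. Scale intensities to the bait recovered, and fill gaps from the bottom 5% of intensities. For each protein, divide the active mean by the ΔGG mean.
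5. Shuffle the labels 1,000 times to get p-values, and apply a 5% false discovery rate.
6. Remove anything found with ubiquitin alone. Repeat independently and concentrate on recurring partners, since half or more of a list may not appear every time.
7. Use a substrate-binding mutant, such as V438F for HSC70, to identify likely clients. They should drop out while major co-chaperones stay.

Look for established partners, such as HOP, HIP and HSP90 for the HSP70 family. If a list is almost blank, check residue 48 before redesigning linkers or blaming competition from the endogenous protein.

This advice rests on limited evidence from one human cell line, and degradation has not been measured directly. Proximity biotinylation involves no fused ubiquitin, so it offers an independent check in your own system.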